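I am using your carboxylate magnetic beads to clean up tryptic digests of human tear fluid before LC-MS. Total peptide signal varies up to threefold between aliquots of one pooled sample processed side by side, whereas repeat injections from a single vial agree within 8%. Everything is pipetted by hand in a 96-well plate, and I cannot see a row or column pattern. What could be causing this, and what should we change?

The most likely cause is variable binding because the acetonitrile concentration is borderline. Peptides need about 95%, and acetonitrile drips from pipette tips, so wells can differ at random. Use 10 µL of digest, 2 µL of beads and 280 µL of fresh acetonitrile (about 96%) in a plate deep enough for mixing. Pre-wet the tips, mix each well immediately and keep the plate covered.

Next most likely is uneven bead handling. Resuspend the stock every few wells, allow two minutes on the magnet and aspirate slowly, away from the pellet. Wash with neat acetonitrile.

Elution can also vary. Remove the last wash completely without letting the pellets dry hard, then disperse them fully in 20 µL of 2% acetonitrile in water for five minutes. Clear the eluate on the magnet a second time before acidifying it.

To tell these apart, check your existing runs. Selective peptide losses suggest binding or elution, while a uniform drop suggests lost beads. Losing only early peaks points to leftover acetonitrile.

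Then process six aliquots each by the old and revised methods, aiming for a CV below about 15 to 20%. Dry and analyse the binding supernatants from high and low wells, and elute their beads again, to locate the missing peptide. If scatter persists, try low-bind tubes, where pellets are easier to see, or C18 tips.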